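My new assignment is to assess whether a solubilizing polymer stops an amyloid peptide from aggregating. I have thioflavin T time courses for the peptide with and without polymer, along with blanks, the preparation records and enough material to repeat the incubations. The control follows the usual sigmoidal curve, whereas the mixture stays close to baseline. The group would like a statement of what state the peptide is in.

I should image the peptide with and without polymer before calling this inhibition. The dye reports only fibrils it can reach. Monomeric Aβ42 in non-ionic amphipol can form abundant fibrils with little fluorescence, possibly because polymer coats them. More replicates would simply repeat that error.

First, I'll check the records for the order of assembly. If polymer met monomer, even a slight rise could mean extensive fibril growth. Oligomers formed in detergent and then moved into amphipol can remain fibril-free, with nearly the same trace. If we want those, we should form them first, add polymer, and then remove detergent with adsorbent beads.

Second, once the control has formed fibrils, I'll sample both conditions together for electron microscopy. I'll start by diluting to about 15 μM, adsorbing for one minute on glow-discharged carbon grids and staining with 0.75% uranyl formate. I'll compare several fields and look for particles along any fibrils.

Third, I'll image polymer alone, since empty amphipol particles and trapped oligomers can both appear as spheres about 5 nm across. Staining also dilutes detergent and may distort oligomers that need it.

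Fourth, I'll read the results together. Many fibrils in a dim sample mean the dye is under-reporting. An absence of fibrils supports suppression, but naming the soluble species takes size exclusion chromatography plus NMR or limited proteolysis.

Fifth, if a number is wanted, I'll pellet the aggregates and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). Adding polymer to finished fibrils may also expose interference, though an unchanged signal won't exclude coating during growth.

The evidence for hidden fibrils is narrow and qualitative, and the mechanism is unproven, so our polymer may really inhibit. Until an independent method agrees, I'll report only that it lowers the fluorescence.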